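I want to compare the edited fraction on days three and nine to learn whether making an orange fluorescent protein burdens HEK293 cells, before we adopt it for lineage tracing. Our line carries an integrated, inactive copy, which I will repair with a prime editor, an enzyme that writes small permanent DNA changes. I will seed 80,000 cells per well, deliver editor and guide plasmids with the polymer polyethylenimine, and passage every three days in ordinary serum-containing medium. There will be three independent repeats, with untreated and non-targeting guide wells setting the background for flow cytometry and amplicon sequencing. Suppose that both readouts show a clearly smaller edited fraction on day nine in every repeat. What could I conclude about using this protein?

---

A shrinking edited fraction suggests that edited cells fell behind their neighbors, but is orange protein the only thing distinguishing them? To become edited, a cell must take up polyethylenimine complexes and express a large editor and its guide. Edited cells will therefore be enriched for heavy plasmid uptake, while unedited cells include those that received little or none. Polymer toxicity, foreign DNA, editor production and nicking all accompany the edit.

Could that burden still matter after day three? Plasmids and editor persist for several days, and stressed cells can arrest or fail to reattach at passage. With roughly daily doubling, losing just one division in six days would take an edited fraction from 20 percent to about 11 percent. A harmless protein could give that result in every repeat.

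Would the non-targeting wells reveal it? They suffer similar transfection stress, but have no edit marking the affected cells. They read near zero on both days, however badly those cells grow.

Could the decline instead reflect reporter silencing or slow fluorophore maturation? Silencing would reduce fluorescence while leaving the repaired DNA countable, and slow maturation would raise the later reading. Neither explains a fall in sequencing. Random loss during passage also seems negligible, since transferring thousands of edited cells gives only a few percent relative sampling error, with no consistent direction. So I believe the decline, but both readouts count the same population and cannot identify its cause.

You could conclude that freshly edited cells are at a disadvantage, but not that the protein burdens them or is unsuitable for lineage tracing. I consider delivery stress a serious risk, easily large enough to explain the whole result. Before deciding, I would add parallel wells receiving a similarly efficient edit at the same site that leaves the protein inactive. Only a steeper proportional decline with the restoring edit would point to a cost of making the protein.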